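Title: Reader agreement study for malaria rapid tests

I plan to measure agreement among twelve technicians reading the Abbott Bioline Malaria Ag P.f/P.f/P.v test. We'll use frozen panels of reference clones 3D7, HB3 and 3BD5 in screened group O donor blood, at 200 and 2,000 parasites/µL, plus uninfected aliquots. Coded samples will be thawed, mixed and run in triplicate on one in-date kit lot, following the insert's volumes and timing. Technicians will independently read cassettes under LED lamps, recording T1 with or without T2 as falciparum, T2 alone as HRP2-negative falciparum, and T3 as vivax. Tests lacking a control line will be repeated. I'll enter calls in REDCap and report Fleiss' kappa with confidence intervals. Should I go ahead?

Your three clones will give different band patterns, so the scoring rule has to accommodate them. Clone 3D7 carries both hrp2 and hrp3, HB3 lacks hrp3 but retains hrp2, and 3BD5 lacks both. On a test relying on HRP2 alone, 3BD5 would look negative however well it was read. This kit has a separate falciparum LDH line at T2, though, and your rule explicitly recognises T2 alone. You should therefore see T1 with 3D7 and HB3, and only T2 with 3BD5 when there is enough antigen.

The LDH line is generally less sensitive, so 3BD5 at 200 parasites/µL may be faint or invisible. That would matter if you were marking technicians against known infection status, but twelve people calling a blank strip negative are in true agreement. Faint lines are also where readers are most likely to differ, and having them alongside strong positives and uninfected blood keeps the exercise from being trivially easy. With no vivax in the panel, your kappa will describe falciparum and negative samples, which limits its scope without invalidating it.

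Bands can change as a cassette develops and dries, which could masquerade as reader disagreement. However, twelve brief readings should take roughly five minutes, which fits within the insert's window that you have committed to following. Freezing lyses the red cells, but the test detects soluble antigens and lyses the sample anyway. Any modest antigen loss or peculiarity of the donor blood would be the same for everyone reading a given cassette, while a single kit lot and consistent lighting remove two other sources of variation.

I would go ahead as planned. I am fairly confident that the gene deletions and weak bands pose little risk of a misleading agreement estimate, because the kit and scoring rule suit the panel you have chosen.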